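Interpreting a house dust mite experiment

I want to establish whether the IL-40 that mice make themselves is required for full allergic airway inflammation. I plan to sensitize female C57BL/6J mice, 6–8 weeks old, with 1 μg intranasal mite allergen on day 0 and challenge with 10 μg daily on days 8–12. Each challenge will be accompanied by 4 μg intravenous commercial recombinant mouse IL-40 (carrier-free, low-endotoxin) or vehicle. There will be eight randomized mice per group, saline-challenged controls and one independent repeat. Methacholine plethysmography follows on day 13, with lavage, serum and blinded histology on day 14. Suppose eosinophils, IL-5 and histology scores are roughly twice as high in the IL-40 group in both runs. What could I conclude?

I start with what adding a recombinant cytokine is designed to test: whether more of it can change a response. It comes closest to testing requirement in a deficient animal, where it restores something missing. These wild-type mice lack that property, since both groups keep their own IL-40.

Could the doubling still imply a requirement? I would have to assume that injected protein merely extends what the native protein does. But 4 μg in roughly a millilitre of plasma gives an initial concentration of a few micrograms per millilitre, probably far above natural levels. Native IL-40 could be dispensable, redundant or too scarce to matter, and I would see the same result.

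I also wonder about contaminants, but carrier-free, low-endotoxin protein makes them an unlikely explanation for a twofold effect.

I would conclude that extra IL-40 during challenge aggravates mite-induced airway inflammation, leaving open whether endogenous IL-40 is required. To test that, I would compare IL-40 knockouts with wild-type littermates, ideally with recombinant rescue, or a validated neutralizing antibody with an isotype control. Blocking during challenge would also avoid a knockout's lifelong B-cell changes. Reduced inflammation after removing IL-40 would support the requirement.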